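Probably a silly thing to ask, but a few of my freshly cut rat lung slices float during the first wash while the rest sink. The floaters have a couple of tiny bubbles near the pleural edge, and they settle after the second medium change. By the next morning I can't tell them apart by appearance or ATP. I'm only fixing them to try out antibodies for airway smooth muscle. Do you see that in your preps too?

I don't have preps of my own, but a few floaters are normal in freshly cut lung, and yours sound fine. The bubbles are almost certainly residual air, pushed into the alveoli near the pleura as the agarose went in. Once it escapes or dissolves during the washes, the slices sink. With matching appearance and ATP the next morning, you can use them alongside the rest.

For the antibody trial, choose slices with a round, cleanly cut airway, since the most peripheral ones may have little smooth muscle. Fix them fully submerged in 4% paraformaldehyde for about an hour at room temperature, wash in PBS, then block for an hour or two in 5% serum with 0.3% Triton X-100. Leave the primary on overnight at 4°C with gentle rocking, and wash generously.

Include a slice without primary, because lung elastin autofluoresces, especially in green. A red or far-red secondary helps. Smooth muscle actin also labels vessels, so identify airways by their cuboidal or columnar lining.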